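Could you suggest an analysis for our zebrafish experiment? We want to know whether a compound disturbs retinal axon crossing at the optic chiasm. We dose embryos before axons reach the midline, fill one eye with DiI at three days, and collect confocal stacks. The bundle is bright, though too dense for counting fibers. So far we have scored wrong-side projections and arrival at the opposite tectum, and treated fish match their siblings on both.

With a whole eye filled, a minority of axons is enough to light up the opposite tectum. Many others could have stopped at the midline, and since stopped axons make no wrong-side projection, neither score would change. I would test whether the bundle thins after crossing.

1. From controls, fix the viewing plane, midline landmark and edge threshold. End the measured segment before axons branch into their terminal fields, where widths become unreliable.
2. Confirm that most control axons have arrived by your fixation time, because a growing tract tapers anyway.
3. In blinded stacks, measure perpendicular width at the midline and the greatest width beyond it.
4. Divide the latter by the former for every well-filled fish, and compare with siblings. Use zero when axons arrive but none cross, and list those that never arrive separately.
5. Where values are low, examine both widths and look for endings at the midline.

Support for this measure comes from a single turn in the frog optic tract, so check first that your controls give consistent values.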